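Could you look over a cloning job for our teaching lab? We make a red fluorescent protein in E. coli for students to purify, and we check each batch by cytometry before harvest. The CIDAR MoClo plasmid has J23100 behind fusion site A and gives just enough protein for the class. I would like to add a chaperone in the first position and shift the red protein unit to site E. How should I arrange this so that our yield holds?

Keep the red protein's promoter behind A, and put the chaperone second, checking its expression there. RNA polymerase contacts the four-base scar upstream of a short promoter, and J23100 behind E gives only around a tenth of its usual expression.

If you must move it, don't rely on a spacer designed to be neutral, as these behave unpredictably. Insert 36 random bases between the E scar and the promoter, and screen about two 96-well plates against your current strain's fluorescence. Retest and sequence the matches, then confirm the finished plasmid's yield before class.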